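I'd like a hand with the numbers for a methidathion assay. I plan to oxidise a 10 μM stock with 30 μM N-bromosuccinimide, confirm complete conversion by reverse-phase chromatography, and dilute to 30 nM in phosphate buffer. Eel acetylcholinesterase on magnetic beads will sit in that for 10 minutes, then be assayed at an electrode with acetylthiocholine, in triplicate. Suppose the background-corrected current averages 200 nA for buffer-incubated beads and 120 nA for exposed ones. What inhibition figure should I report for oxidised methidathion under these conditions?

Inhibition is the fraction of the control current that is lost, so your numbers give (200 − 120)/200, or 40%. The question is whether that loss belongs to oxidised methidathion, since your buffer control lacks the oxidation reagents.

Leftover N-bromosuccinimide is the one thing I would consider, because it can oxidise tryptophan residues and inactivate acetylcholinesterase. Going from 10 μM to 30 nM is a 333-fold dilution, so it could be at most 90 nM even if none had been consumed. Complete conversion uses at least one equivalent, leaving no more than about 60 nM, and further oxidation of the released sulfur probably leaves much less. To matter, that trace would have to inactivate a sizeable share of the enzyme in ten minutes while also being consumed by other protein residues, the bead surface and buffer impurities. That is unlikely, whereas the oxon reacts selectively with the active-site serine, and partial inhibition at tens of nanomolar is plausible. Any oxidant carried over with the beads would also be far too little to deplete the thiocholine you measure. A blank with N-bromosuccinimide alone, diluted identically, would be an easy confirmation, but I would expect it to read close to buffer.

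Report 40% inhibition, or 60% residual activity, for 30 nM oxidised methidathion (expressed as parent equivalents) after a 10-minute incubation with bead-bound eel acetylcholinesterase, together with the spread of your triplicates. Keep the incubation time attached to the figure, because the oxon inhibits progressively and a longer exposure would give a higher value.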